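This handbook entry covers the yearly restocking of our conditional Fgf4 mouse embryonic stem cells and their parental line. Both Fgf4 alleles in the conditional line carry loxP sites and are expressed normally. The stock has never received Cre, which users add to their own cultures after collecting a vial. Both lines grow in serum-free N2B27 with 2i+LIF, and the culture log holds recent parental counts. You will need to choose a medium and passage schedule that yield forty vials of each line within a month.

The usual approach is to give both lines the same medium and schedule, and its flaw appears when one line lacks FGF4. Fgf4-null cells can proliferate severely more slowly during long-term culture in serum-free 2i+LIF, even though MEK is already inhibited. On the strength of one laboratory's practical experience, they are kept in 2i+LIF with 10% fetal bovine serum, which is removed at least one day before experiments.

This stock has never received Cre, so it still makes FGF4. The usual approach is therefore right for restocking.

1. Thaw both lines onto their normal coating in serum-free N2B27 with 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. Serum would introduce undefined signals without solving any problem.

2. Start both at the parental seeding density and passage interval. Matching their handling makes later comparisons easier to interpret.

3. Count at each passage and record the fold expansion, F, as cells harvested divided by cells seeded. Split no more thinly than 1:F, or each passage will start with fewer cells than the last.

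4. Multiply forty vials by the cells needed per vial to obtain the target, N. With k passages remaining, seed at least N/F^k cells. Add a margin, because some cells will be needed for quality checks.

5. Confirm the genotype and test for mycoplasma, since every later user will depend on this bank.

6. Freeze healthy, actively growing cultures, which recover best. Label the conditional vials as unrecombined so that nobody mistakes them for knockouts.

Anyone who later deletes both alleles and keeps the resulting cells for weeks should use the serum-containing medium for those cultures. The stock described here needs no change.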